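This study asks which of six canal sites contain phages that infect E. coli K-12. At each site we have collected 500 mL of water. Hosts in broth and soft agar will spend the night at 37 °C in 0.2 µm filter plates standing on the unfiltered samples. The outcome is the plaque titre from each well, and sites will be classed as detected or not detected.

Most people would first fit a loose lid to let the cultures breathe. Such wells lose liquid despite the water below, which depresses broth titres and can make agar wells falsely negative. We will therefore seal all rims firmly with unvented adhesive PCR film. Phages still enter and multiply, without wicking or ventilation. Volumes will be recorded at loading and harvest, and negatives from shrunken wells will be repeated with a better seal. Because support for this choice comes from little beyond one phage and host, we will confirm recovery from spiked canal water first.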